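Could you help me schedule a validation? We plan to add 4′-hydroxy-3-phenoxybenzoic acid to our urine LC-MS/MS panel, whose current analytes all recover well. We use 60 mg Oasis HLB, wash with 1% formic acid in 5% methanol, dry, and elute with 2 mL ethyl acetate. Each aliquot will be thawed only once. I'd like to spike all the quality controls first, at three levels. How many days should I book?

Repeated thawing is the usual worry over several days, but your single-use aliquots take care of that.

I'm more concerned that a new target is going through a cleanup proven only on others. Any separation sorts material by how it sticks or dissolves, so one component can leave with the waste while the rest look fine. Soil scientists meet this when rinsing salt from mineral particles also removes carbon that they meant to measure.

Your waste includes the used cartridge, which may grip this phenolic acid too tightly for ethyl acetate to free it. That explanation is unproven, but the metabolite recovers badly under your conditions, and your low controls could be undetectable on every day you book.

On limited evidence, expect about a tenth back from HLB and nearly all from Bond Elut Plexa. Don't switch blindly, because the polar neutral 5-hydroxy-imidacloprid does the opposite. Book a pilot first, running the whole panel in pooled urine on both sorbents. For each, prepare blanks, three aliquots spiked before extraction and three spiked afterwards, and divide the first set's peak areas by the second's. Choose your sorbent, then measure the matrix factor, which is the post-extraction spike's area over a solvent standard's. Set spike levels from recovery multiplied by that factor, and only then book the validation.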